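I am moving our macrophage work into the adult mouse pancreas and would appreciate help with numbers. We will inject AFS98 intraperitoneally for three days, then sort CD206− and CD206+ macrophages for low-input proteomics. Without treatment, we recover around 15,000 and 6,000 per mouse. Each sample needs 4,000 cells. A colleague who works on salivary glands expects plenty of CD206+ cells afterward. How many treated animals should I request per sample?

Make a provisional request that survives heavy loss of both populations. Your colleague's expectation is uncertain even in the submandibular gland. There, both major subsets need CSF1R to develop and brief blockade strongly reduces the CD11c+ one, but CD206+ results are mixed. Lower intravenous doses can leave many behind, whereas 3 mg in total intraperitoneally can deplete them markedly. Whether dose, route or something else explains this is untested, and the pancreas may behave differently again.

1. Assume for now that each subset retains 0.1 of baseline, giving 1,500 CD206− and 600 CD206+ cells per mouse.
2. Multiply your requirement by a safety factor of 1.5, then divide those 6,000 cells by each yield. The answers are four and ten, so request ten.
3. Run a few antibody and isotype mice on your intended schedule, and obtain absolute counts of each subset per pancreas.
4. Stain sections for F4/80 and CD206 to see whether cells were lost or merely left unextracted.
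5. Recalculate with the measured retentions. If CD206+ cells persist, the CD206− cells may set your final number.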